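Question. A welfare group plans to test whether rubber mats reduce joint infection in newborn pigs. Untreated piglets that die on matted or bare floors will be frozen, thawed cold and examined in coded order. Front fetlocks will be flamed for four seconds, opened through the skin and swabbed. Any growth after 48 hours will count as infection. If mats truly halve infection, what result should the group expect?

Model answer. The design treats everything recovered from an interior as having lived there, although the way in lies through a briefly treated exterior. Short heating probably spares bacteria tucked into an irregular surface. When these reach the samples, they add false positives to both groups, and a real difference shrinks in proportion.

The exterior here is the hairy, folded skin of a thawed foot, and fetlocks are among the most troublesome joints to sample cleanly. The group should expect growth from most joints on both floors, much of it mixed, and could wrongly decide that mats do little. If the floors soil the skin differently, even an observed difference might reflect dirt.

Flaming alone is inadequate, so each site should be cleaned and disinfected with 70% alcohol first. Once the alcohol has evaporated and the bottle and wipes are removed, it is flamed for 2–4 seconds and incised. Limited evidence suggests that this cuts mixed growth by about half, so growth still cannot be equated with infection. The group should swab a normal-looking joint first in each piglet, report control results for each floor, and base its count on moderate or profuse pure growth of a known pathogen from joints with lesions.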